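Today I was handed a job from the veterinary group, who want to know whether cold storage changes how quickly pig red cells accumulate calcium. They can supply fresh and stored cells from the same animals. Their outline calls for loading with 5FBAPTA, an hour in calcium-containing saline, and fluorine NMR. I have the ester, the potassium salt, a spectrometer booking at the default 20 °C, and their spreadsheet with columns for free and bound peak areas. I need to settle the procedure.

I think the spreadsheet needs another column. In human red cells, some calcium–chelator complex apparently sticks to protein, giving a hump around 7.3 ppm that flattens out at 20 °C. Ignoring it loses about a third of the chelated calcium. Pig cells are also packed with hemoglobin, so two neat peaks would not reassure me. Still, the human figure is shaky and may not transfer, which means I have to measure the hump in both fresh and stored cells.

First, I'll change the booking to 37 °C.

I'll make the hemoglobin diamagnetic with carbon monoxide, then give the cells about 4 mmol of ester per liter of cells for 100 minutes at 37 °C, checking that this loads pig cells adequately. Both groups need samples from before and after the hour in calcium.

Next comes a wash in calcium-free saline. Without it, leaked chelator would crowd the spectrum at 5.5 ppm, and outside calcium would look like uptake after lysis. Then I'll freeze and thaw, because the hump is hard to define in whole cells even when they are warm.

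From relaxed spectra I'll fit free chelator (F), the usual complex (B) and the protein-associated signal (P), inspecting the baseline by eye. The crucial point is that P belongs in the numerator as well as the denominator: f = (B + P)/(F + B + P).

A known spike of the potassium salt will give me C, the chelator per liter of cells. The increase in f × C over the hour is the net flux I'll compare between groups. It won't include anything the cells pump out again.

Before trusting it, I want to see whether the three areas add up to the load, whether an ionophore makes P grow, and what disappears when I cool one lysate to 20 °C. If P is absent even with ionophore and the chelator is all accounted for, their two columns will do.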